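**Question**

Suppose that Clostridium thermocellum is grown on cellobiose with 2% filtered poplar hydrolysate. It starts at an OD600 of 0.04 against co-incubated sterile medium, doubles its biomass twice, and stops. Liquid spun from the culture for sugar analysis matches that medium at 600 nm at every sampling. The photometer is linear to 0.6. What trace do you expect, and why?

**Model answer**

Saturation is no concern, because four times 0.04 lies well within the linear range.

The cells do share their wavelength with a coloured medium. Such a background distorts a measurement whenever it comes to differ between sample and reference. C. thermocellum can create that difference by lightening poplar hydrolysate, flattening a real increase or driving readings negative. Judging growth then takes a supernatant blank or separate biomass measurement.

Here, however, the culture's liquid equals the sterile medium throughout, so subtraction removes exactly the right amount.

I expect a rise through about 0.08 to a plateau near 0.16. I would zero on the sterile medium at each sampling, read the mixed culture, and interpret the plateau directly as the end of growth.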